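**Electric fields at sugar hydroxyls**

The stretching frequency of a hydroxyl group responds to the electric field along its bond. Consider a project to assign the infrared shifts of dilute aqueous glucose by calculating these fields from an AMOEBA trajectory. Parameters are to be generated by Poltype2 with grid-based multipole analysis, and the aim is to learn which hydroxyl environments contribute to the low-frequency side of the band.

A simulated field depends on how the hydroxyl holds its neighbouring water, and therefore on the hydroxyl's own multipoles. Accepting Poltype2's defaults cuts the oxygen quadrupoles to 0.7 of their gas-phase size. In glucose this shortens the life of donated hydrogen bonds and leaves hydration about 4–5 kcal/mol weaker than the standard reference, −25.5 kcal/mol. Unscaled quadrupoles come within roughly 1 kcal/mol, although a competing reference near −18 would support scaling.

Before collecting fields, establish which factor the file contains and set it to 1.0. Generate a fresh trajectory, since reanalysing old frames retains the old water arrangement. In each frame, take the dot product of the environmental field at the hydrogen with the unit vector along the bond.

Agreement in free energy does not by itself establish accurate frequencies. Repeating the analysis at 0.7 will reveal which assignments are sensitive. If the sample must exceed 0.5 mol/kg for adequate signal, compare simulated and measured diffusion, as full quadrupoles worsen it in concentrated solution.

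For the dilute spectrum, base the assignments on the unscaled trajectory.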